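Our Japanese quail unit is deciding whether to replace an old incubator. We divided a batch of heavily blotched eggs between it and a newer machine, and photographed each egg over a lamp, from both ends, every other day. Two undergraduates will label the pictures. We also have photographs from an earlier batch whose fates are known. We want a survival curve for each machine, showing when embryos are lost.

Each curve is built from alive or dead labels, so start with how a picture forms.

Light crosses the contents and then a patterned shell. Thin vessels are easily lost in that pattern. If students require vessels, then approximately:

apparent survival = true survival × probability of seeing vessels in a living egg.

That probability changes with age and markings, creating false deaths and false peaks of mortality.

A broad edge withstands mottling better. The air cell supplies one, which stays crisp during life and blurs as dead contents break down. Therefore, label the blunt-end pictures by that border: sharp means alive, blurred means not alive, and poor pictures are unreadable.

Young and infertile eggs also lack a crisp border. Apply the rule only from the age when previously hatched eggs reliably showed it, and separate infertile eggs by their lack of an early, growing shadow. Breakdown takes time, so death dates remain approximate.

The cue has limited supporting evidence. Test both students blind on the earlier batch before drawing curves or buying anything.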